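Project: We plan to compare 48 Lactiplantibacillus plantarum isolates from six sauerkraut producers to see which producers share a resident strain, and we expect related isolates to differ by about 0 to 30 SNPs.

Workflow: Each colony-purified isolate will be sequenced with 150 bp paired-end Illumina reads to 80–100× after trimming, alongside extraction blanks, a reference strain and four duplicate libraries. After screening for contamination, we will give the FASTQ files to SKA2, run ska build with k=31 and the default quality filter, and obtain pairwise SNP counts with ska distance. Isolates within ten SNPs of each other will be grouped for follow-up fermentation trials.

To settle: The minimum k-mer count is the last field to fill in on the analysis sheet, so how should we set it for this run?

A 150 bp read contains 120 k-mers of length 31, so our 80 to 100× read depth gives roughly 64 to 80× k-mer coverage, somewhat less after allowing for shortened reads and the quality filter. The minimum count needs to sit well below that and above the counts that sequencing errors reach.

There is plenty of room between the two. At an error rate of about one in a thousand among retained bases, we expect a particular wrong base at a particular position only about 0.03 times. Across a genome of roughly 3.3 million bases, some errors will appear two or three times, but independent errors should almost never appear five times. Meanwhile, a region with only a quarter of our usual coverage should still clear five comfortably. Going much higher would start to discard real sequence, which could hide SNPs and pull isolates under our ten SNP boundary.

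Pooling the libraries can move a few reads between samples through index misassignment, but at ordinary rates that should contribute well under one copy of a foreign k-mer. More substantial contamination is what our screen and blanks are there to catch, and colony purification makes mixed strains unlikely. If the library preparation uses PCR, it can copy an early error several times, and high-copy plasmids can also lift errors over a fixed cutoff. In both cases the correct base will be present too, so we would expect an ambiguous call, which ska distance leaves out by default, rather than a clean false SNP.

Our four duplicate libraries and the reference strain already give us a direct view of the remaining technical noise. We expect the duplicates to differ by zero or very nearly zero SNPs, and we can be quite confident that modest changes to the cutoff would make little difference at this depth.

We should enter 5, the usual SKA2 default for reads, use it for every sample, and run the workflow as planned.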